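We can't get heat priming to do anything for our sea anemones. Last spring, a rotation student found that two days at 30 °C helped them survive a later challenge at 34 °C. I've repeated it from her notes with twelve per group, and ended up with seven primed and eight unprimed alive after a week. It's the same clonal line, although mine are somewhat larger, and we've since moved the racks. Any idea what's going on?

My best guess is that 30 °C is no longer the right priming dose for your animals, though the original effect may also have been overestimated. Seven versus eight of twelve can't exclude a moderate benefit, and with two thirds of the controls surviving, you had little room to see one. Start with her raw counts, especially how many unprimed animals she tested. If she had a dozen or so and most died, your challenge is probably now effectively milder. If she had only one or two, they could have died by chance under a challenge that many survive, so a few primed survivors wouldn't show protection. Even with groups like yours, a difference of three or four animals could have been chance.

These are the changes I'd check, in order:

- The move may have altered temperature or light. Warmer stocks can be partly primed already, a challenge running half a degree cool can spare many animals, and dimmer light reduces heat injury in symbiotic anemones. Log water temperature inside the holding, priming and challenge containers for 48 hours, and compare light with the old location.
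- Her notes may omit a detail. Ask about ramp rate, last feeding and especially the recovery gap before challenge, since protection can take time to develop and then fade.
- Larger animals may have more reserves to survive on. Match her size range by oral disc diameter, and stop feeding both groups two or three days before priming.

Next, challenge unprimed animals at 34 °C for half, once and twice your current duration, with about eight per duration, and choose an exposure leaving roughly a quarter alive. Try 35 °C if none does. Keep containers covered and check salinity, because evaporation adds its own stress.

Then compare unprimed animals, her exact protocol, and two days at 31 to 32 °C followed by a day of recovery. Use about 24 per group across at least four containers each, handle all groups identically, and score blind daily. With some controls surviving, even that reliably detects only a large benefit, so if animals are short, drop a priming treatment before shrinking the control group. Record tentacle retraction and bleaching too, or Fv/Fm if you can, as priming may delay injury without changing survival at a week. If two such runs show nothing, I'd stop building on the spring result.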